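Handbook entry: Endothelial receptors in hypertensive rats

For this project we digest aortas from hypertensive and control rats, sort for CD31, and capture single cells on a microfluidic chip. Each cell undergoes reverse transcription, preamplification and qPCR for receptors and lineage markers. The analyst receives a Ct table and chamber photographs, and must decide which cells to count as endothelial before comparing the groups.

Preamplification makes trace transcripts detectable, so every endothelial cell from a muscular vessel may test positive for the smooth muscle gene Myh11. Requiring its absence can erase the population you came to study. What separates the lineages is the amount.

1. Run smooth muscle cells from the same aortas, because they show what full Myh11 expression looks like.
2. Choose intron-spanning assays, since genomic DNA in the lysate can make any cell positive.
3. Keep photographed single cells expressing Gapdh and Hprt, to remove failed captures.
4. Calculate expression as 2^(LoD − Ct) to preserve differences in amount. The detection limit, LoD, is typically 24, and undetected reactions count as zero.
5. Plot each foreign marker in candidates and reference cells before excluding anything. Widespread weak signal needs a threshold, whereas a minority at reference strength suggests contaminants or doublets, which survive sorting.
6. Place the Myh11 cutoff midway between the two median Ct values, provided this falls in a clear gap. No universal value exists. Keep Cdh5-positive cells with a higher Ct or undetected Myh11, and flag overlapping cells as ambiguous.
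7. Confirm identity with independent genes. Expect endothelial Gpr116 and Eltd1, with little or no smooth muscle Lgr6 and Mrgprf. Strong expression of both sets suggests a doublet. These are mouse markers, so verify them in rat.
8. Exclude on presence for markers without widespread background, such as Ptprc, because detection there is informative.
9. Count losses by marker and group, and investigate any rule removing most candidates. Recheck thresholds in hypertensive animals, since disease can lower lineage markers.
10. Shift the cutoff by one or two cycles to test your conclusions, and distrust receptors that track residual Myh11.

Evidence for this background is thin and comes from mouse aorta. It could be transcription or carried-over RNA, so alone it establishes neither doublets nor mesenchymal transition. Keep strict exclusion if your plot shows no such background.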